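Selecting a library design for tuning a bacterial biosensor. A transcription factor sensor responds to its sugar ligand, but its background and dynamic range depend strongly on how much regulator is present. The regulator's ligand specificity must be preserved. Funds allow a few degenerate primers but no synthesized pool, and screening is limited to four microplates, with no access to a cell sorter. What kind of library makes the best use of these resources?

Make a small library varying the regulator's expression, leaving its protein sequence untouched to preserve specificity.

1. Use the RBS Calculator and RedLibs to design one degenerate primer encoding 24 to 32 ribosome binding sites spanning roughly a thousandfold in predicted strength. In E. coli, you can instead randomize the regulator's start codon to NNN (64 variants, though many may be inactive). Don't choose codons from a reporter table, because their strengths can change rank between genes. Introduce either library by whole-plasmid PCR.
2. Pick about 88 colonies, giving roughly threefold coverage of the binding sites or a 75% chance of including any given codon, and fill the remaining wells with parent, nonfluorescent and medium controls.
3. Screen with and without sugar in two plates, ranking density-corrected signal by both fold induction and induced output.
4. Use the remaining two plates for replicated dose responses and checks against related sugars, then sequence the winners.

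If the regulator shares an operon or regulates itself, give it a separate constitutive promoter first. Randomizing two or three bases in that promoter's core boxes is a good alternative library.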